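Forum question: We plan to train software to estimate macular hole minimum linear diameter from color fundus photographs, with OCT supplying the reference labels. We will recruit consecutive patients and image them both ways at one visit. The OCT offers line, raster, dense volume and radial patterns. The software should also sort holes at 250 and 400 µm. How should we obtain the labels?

Best answer: People usually worry that the hole will change between photograph and scan, but your single visit takes care of that.

Your labels will reduce an opening with many widths to one number. If that number always comes from the same compass direction, it depends on how the opening happens to lie, and tends to understate its greatest width. A model trained on such numbers learns their bias, and a test set labeled the same way conceals it.

Consecutive patients will bring plenty of oval holes. With horizontal labels, your software could score well while calling large holes medium. Dense volumes help to catch the center, but their horizontal slices still miss an oblique long axis.

Define the label as the narrowest gap within the hole's widest meridian. That meridian is away from horizontal about three quarters of the time, which is why standard rasters come out some 45 to 50 µm low and often misplace holes just under a cutoff.

Choose the radial pattern, with about 24 sections centered by hand. Give the other eye a fixation target, and discard decentered scans, since they can exaggerate ovality. View the sections at 1:1 µm and pick the one where the hole is widest. Measure its narrowest gap parallel to the pigment epithelium, staying clear of any operculum, and use that value, with no offset, for both training and testing.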